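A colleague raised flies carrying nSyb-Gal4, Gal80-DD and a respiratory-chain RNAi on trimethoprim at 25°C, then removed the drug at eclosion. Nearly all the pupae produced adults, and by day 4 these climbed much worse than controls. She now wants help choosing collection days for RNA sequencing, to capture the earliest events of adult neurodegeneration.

The 25°C rearing stands out. At that temperature, stabilized Gal80-DD lets considerable Gal4 activity through, so her sequencing could capture the aftermath of developmental injury, however well the flies eclosed. She should repeat the cross on 1 mM trimethoprim at 18°C and give newly emerged adults drug-free food at 25°C. Before ordering libraries, she should verify that day-1 climbing matches control RNAi and that larval and day-1 neuronal mitochondria look nearly normal. A blank reporter cannot establish this. She can then choose collection days preceding the new decline.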